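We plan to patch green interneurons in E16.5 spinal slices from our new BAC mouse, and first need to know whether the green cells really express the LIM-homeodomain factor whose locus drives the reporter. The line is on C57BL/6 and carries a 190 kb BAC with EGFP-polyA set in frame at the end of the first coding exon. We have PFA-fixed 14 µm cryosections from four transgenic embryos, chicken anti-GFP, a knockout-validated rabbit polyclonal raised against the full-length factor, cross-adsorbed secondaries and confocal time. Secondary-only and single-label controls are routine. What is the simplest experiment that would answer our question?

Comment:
Our natural move would be to stain for GFP and the factor together and count double-positive cells. The imaging should cope: confocal sections can assign nuclei to cell bodies in 14 µm tissue, and our secondaries and single-label controls cover cross-talk. Four embryos are enough to expose a substantial mismatch. EGFP may linger after the gene switches off, or appear ectopically because of the insertion site, but those are exactly the failures we want the stain to reveal.

Whether it can reveal them depends on what the BAC makes. With EGFP in frame at the end of the first coding exon, translation starts at the factor's own ATG, so the green protein carries everything that exon encodes. In this family, that can include much of a LIM domain. Our polyclonal was raised against the whole factor and may well recognise that piece. Every green cell could then stain because it contains the reporter, whether or not its endogenous gene is active. Knockout validation does not help, since it shows specificity for the factor's sequence, and the fusion contains some of that sequence.

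Could we rescue the stain by scoring only nuclei? Not safely, because a small EGFP fusion can enter the nucleus, and a multicopy transgene could make plenty of it. Non-transgenic littermates would show us the normal pattern, but could not tell us which individual green cells belong to it. We need to detect a part of the factor that the reporter lacks. The BAC still contains the downstream exons, but the inserted stop codon and polyA should prevent their translation.

We will therefore co-stain our existing sections with chicken anti-GFP and a factor-specific antibody whose mapped epitope lies beyond the first coding exon, then count the fraction of green cells with positive nuclei in the region we intend to patch, embryo by embryo. Cross-recognition by the current polyclonal is unproven, but likely enough that we would not trust even perfect overlap with it.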